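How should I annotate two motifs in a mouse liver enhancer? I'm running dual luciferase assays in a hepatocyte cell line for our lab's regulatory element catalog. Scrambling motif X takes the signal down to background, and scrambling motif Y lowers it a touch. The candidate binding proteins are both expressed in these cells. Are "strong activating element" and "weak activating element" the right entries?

Readings like these can arise in at least two ways. X may recruit an activator while Y contributes little. Alternatively, Y recruits a repressor that X keeps ineffective, so scrambling X releases the repression and scrambling Y has nothing to relieve. Single mutants cannot distinguish these, and neither can knocking down the X factor.

Scramble both motifs in one plasmid. Transfect it in parallel with the intact enhancer and both singles, with independent replicates, and divide firefly by Renilla in each well. Then calculate Y mutant minus intact, and double minus X mutant.

If the first stays near or just below zero but the second is clearly positive, enter Y as repressive and X as counter-repressive, with additional activation possible. If the double remains at background, X is plausibly activating, although it might oppose a repressor elsewhere in the fragment. Check that your scrambles spare overlapping sites.

This reasoning rests on reporter evidence from a single fly enhancer, so I can't say how often it applies in liver cells. Leave both entries unresolved until you have tested the double, and annotate motifs without asserting which proteins act there.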